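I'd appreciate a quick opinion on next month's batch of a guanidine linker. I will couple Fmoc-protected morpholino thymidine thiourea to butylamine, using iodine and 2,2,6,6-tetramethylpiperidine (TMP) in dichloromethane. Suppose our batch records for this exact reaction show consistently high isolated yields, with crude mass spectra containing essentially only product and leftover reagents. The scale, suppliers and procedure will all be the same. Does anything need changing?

No change is needed. TMP does cause trouble when iodine couples this thiourea to morpholino uridine in dichloromethane. Its adducts are then the major side products, and a large excess of N-ethylmorpholine is the better base.

With the records you describe, however, your exact butylamine reaction already gives high yields and clean crude material. TMP cannot be diverting much thiourea, whatever makes it competitive in the uridine case. Keep TMP at its usual loading and make next month's batch by your existing procedure.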